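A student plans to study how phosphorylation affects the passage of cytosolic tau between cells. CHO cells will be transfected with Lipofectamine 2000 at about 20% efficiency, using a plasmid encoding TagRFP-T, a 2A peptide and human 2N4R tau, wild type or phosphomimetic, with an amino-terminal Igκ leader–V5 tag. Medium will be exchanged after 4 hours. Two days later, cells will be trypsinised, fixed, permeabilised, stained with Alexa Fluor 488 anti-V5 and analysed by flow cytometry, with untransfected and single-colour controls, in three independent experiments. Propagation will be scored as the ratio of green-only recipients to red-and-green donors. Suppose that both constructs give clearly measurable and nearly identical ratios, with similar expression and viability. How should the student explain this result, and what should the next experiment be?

The interpretation depends on where the tau is made. The 2A peptide separates TagRFP-T from tau during translation, so the red protein stays in the donor and green-only cells can be scored as recipients. The tau, however, begins with an Igκ leader, which is a signal peptide. It directs the protein into the endoplasmic reticulum, from which it passes through the Golgi and is released by conventional secretion.

Normal tau has no signal peptide. It resides in the cytosol, binds microtubules and leaves by unconventional routes, such as direct passage across the plasma membrane or release in vesicles. Phosphorylation could affect its escape by loosening microtubule binding or changing its association with membranes. The leader bypasses these steps for both constructs. It also separates tau from its usual kinases and exposes it to glycosylation that cytosolic tau would not receive.

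One might also wonder whether V5 alters release or uptake. It adds only 14 residues to a largely disordered protein of 441, and both variants carry it, so it is unlikely to erase a difference between them. The leader matters despite being shared because it removes the very step under study.

The nearly identical ratios are therefore best explained by both proteins being exported efficiently by the same artificial route and then taken up to a similar extent. At most, they suggest that the phosphomimetic substitutions have little effect on the transfer of this secreted form. They do not show that phosphorylation is irrelevant to the spread of cytosolic tau.

The next experiment should repeat the comparison with the Igκ leader deleted, keeping V5 and the 2A reporter. The student should confirm cytosolic localisation by microscopy, measure tau in the medium alongside LDH to account for leakage from damaged cells, and score recipients again, using the original constructs as positive controls for transfer.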